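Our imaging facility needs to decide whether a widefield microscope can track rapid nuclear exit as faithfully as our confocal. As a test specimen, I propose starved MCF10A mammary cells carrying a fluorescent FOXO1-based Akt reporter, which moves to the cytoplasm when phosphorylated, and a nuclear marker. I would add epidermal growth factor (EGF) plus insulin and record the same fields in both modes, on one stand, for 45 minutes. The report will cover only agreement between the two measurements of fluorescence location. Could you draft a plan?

Your specimen and timing suit the job. The first hour would be a problem if you wanted to infer Akt activity, because in starved MCF10A cells given EGF plus insulin this reporter becomes specific for Akt only after about that long. Such work needs a later window validated with two Akt inhibitors.

Your report, though, concerns only where the fluorescence is. The protein really moves, and both imaging modes see the same movement whichever kinase drives it. You can run an ordinary instrument comparison.

1. Let the dish equilibrate on the heated stage with carbon dioxide control, so that focus and cell health stay steady.
2. Set exposures that avoid clipped pixels and keep bleaching low. Collect background and flat-field images for each mode.
3. Record several baseline pairs, add the prewarmed stimulus, and acquire a pair every two minutes for 45 minutes. Keep the two images close in time, and alternate which mode goes first.
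4. Correct and align the images. Outline nuclei using the marker, and draw a narrow cytoplasmic ring around each. Use matching regions in both modes so that outlining differences don't masquerade as optical ones.
5. Divide mean cytoplasmic by mean nuclear intensity for every cell and frame.
6. Plot the difference between paired ratios against their mean. Look for compression of the widefield range, since out-of-focus light mixes the two compartments.
7. Compare each cell's total change and its time to half of that change, and repeat with independently prepared dishes.

Decide beforehand how much disagreement your users can tolerate, and label the axes as cytoplasmic-to-nuclear ratio. Use the full 45 minutes, and approve the widefield mode if it stays within that tolerance.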